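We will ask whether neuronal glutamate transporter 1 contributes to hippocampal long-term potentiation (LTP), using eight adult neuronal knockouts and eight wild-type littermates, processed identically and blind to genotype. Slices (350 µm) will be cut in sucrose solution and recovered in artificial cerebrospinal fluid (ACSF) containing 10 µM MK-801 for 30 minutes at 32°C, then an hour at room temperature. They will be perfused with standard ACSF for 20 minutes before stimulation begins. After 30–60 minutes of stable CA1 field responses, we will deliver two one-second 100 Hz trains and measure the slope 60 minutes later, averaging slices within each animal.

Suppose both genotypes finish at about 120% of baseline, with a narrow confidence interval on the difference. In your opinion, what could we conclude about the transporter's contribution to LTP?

The MK-801 in the recovery solution stands out. It enters NMDA receptor channels opened by glutamate released after cutting, becomes trapped, and washes out very slowly. Twenty minutes of perfusion plus baseline recording is unlikely to clear it, and stable, largely AMPA-mediated responses would not reveal the block.

This LTP depends on NMDA receptors, and 120% is weak for two trains, where roughly 150% is typical. Identical treatment does not help, because the drug may suppress the very component the transporter influences. We could conclude only that the remaining potentiation is similar, leaving the contribution to normal LTP unresolved. Repeat with a washable antagonist such as D-AP5, confirming recovered NMDA responses and robust wild-type LTP.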